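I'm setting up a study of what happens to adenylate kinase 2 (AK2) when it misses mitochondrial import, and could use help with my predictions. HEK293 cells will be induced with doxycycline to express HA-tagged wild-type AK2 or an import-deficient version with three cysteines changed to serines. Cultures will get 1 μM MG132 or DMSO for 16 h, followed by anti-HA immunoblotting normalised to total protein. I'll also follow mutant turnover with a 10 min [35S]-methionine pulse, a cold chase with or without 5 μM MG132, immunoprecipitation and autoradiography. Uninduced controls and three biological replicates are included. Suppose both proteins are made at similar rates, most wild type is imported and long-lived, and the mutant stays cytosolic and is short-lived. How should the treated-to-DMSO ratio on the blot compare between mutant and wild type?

Let's start with what each ratio measures. Dividing by DMSO removes each construct's baseline, leaving its response to 16 hours of inhibition. The short-lived cytosolic mutant normally has a small pool, so slowing its degradation can multiply that pool. Most wild type is sheltered in the intermembrane space, and we can rescue only the minority lost before import.

Could MG132 be acting through another protease? It can inhibit calpains and cathepsins, but these would have to carry much of the mutant's turnover to mislead us. At 1 μM, acting on a cytosolic protein that cannot form its disulfide, the proteasome is much the likelier target.

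We should also ask whether changes in synthesis cancel. Prolonged MG132 can alter transgene expression and translation, and a short-lived pool follows those changes faster than a stable one. Synthesis would need to fall severely to erase a severalfold stabilisation, which is unlikely at this dose. Our chase checks degradation separately, although its higher dose may give fuller rescue.

We should therefore expect a clearly larger treated-to-DMSO ratio for the mutant, plausibly severalfold as a rough estimate, with wild type near or modestly above one. The treated mutant band may still be weaker than the wild-type band.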